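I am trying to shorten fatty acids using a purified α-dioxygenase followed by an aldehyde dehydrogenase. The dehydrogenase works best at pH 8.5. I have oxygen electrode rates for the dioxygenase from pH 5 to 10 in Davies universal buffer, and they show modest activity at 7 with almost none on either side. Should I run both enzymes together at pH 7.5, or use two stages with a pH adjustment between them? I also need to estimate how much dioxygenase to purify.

Remeasure the dioxygenase before deciding, because it may work well at pH 8.5. Davies buffer contains phosphate, which can strongly suppress these enzymes. An inhibitor in a mixture is present at every pH, and its effect can change with protonation. A broad plateau can therefore look like a spike even after normalization, and you could overestimate your protein requirement by something like tenfold.

1. Make separate 0.2 M stocks. Per 100 mL, use 1.64 g anhydrous sodium acetate for pH 6, 2.42 g Tris base for pH 7–9, or 1.50 g glycine for pH 9–10. At the reaction temperature, titrate the first two with HCl and glycine with NaOH. Use each at 0.1 M.

2. Record a reference rate in Tris at pH 7 and 25 °C with 2 mM myristic acid and 1% (v/v) Triton X-100. Keep the detergent constant, since it raises activity considerably.

3. Compare Davies buffer with Tris at pH 7 and at pH 8.5. This is the test that matters most for your decision. Only a few homologues have been examined, so yours needs its own check.

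4. Complete the profile in replicate, including both Tris and glycine at pH 9. Read the pH before and after each run, especially in acetate at 6 and Tris at 7, where buffering is weak.

5. Draw one curve per buffer. Leave any step at a shared pH visible, and confirm any narrow peak in a second buffer.

6. If the dehydrogenase is stored in phosphate or a sulfonate such as HEPES, add increasing amounts of that buffer to the reference assay at matched pH and ionic strength. Exchange it if rates decline beyond replicate scatter.

If activity holds at pH 8.5, try both enzymes together in Tris on a small scale and confirm product formation. Estimate the minimum milligrams of dioxygenase by dividing the required rate in µmol/min by the new specific activity in µmol/min/mg.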